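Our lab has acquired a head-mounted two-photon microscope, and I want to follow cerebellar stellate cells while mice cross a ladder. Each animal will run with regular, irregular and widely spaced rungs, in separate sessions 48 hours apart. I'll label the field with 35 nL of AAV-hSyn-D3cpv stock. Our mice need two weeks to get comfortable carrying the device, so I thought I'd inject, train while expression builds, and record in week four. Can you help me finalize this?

Put the two weeks of training before the injection. A portable microscope does not change what happens to these cells: they are visible by days 3–4 and may start failing near day 6. Mannitol extends that to roughly day 12, still well short of week four.

Attach the mounting hardware in an earlier surgery and train with a dummy device. On injection day, give intraperitoneal mannitol (15%, 30 mL/kg) 15 minutes ahead of the virus. Aim to finish by day 10. Subtracting two 48-hour gaps makes day 6 your last possible start. Let the mice recover for three days, locate cells on day 4 if they are well, and run days 5, 7 and 9. Counterbalance rung order so that cell decline cannot masquerade as a ladder effect.

Support for these dates is slim. In pilot mice, revisit the same cells every two to three days from day 3, and place your cutoff two to three days before beading, swelling or disappearance. Check experimental mice likewise at each session and on day 12.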